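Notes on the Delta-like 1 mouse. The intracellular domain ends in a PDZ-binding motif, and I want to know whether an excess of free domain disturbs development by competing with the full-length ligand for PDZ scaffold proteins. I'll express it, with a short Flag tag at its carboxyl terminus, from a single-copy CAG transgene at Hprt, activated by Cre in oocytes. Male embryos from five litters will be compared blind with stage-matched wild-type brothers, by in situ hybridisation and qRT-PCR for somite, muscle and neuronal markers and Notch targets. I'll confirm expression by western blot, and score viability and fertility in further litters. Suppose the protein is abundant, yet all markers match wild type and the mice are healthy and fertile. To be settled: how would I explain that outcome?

The first thing I would look at is where the tag sits. PDZ domains generally recognise the last few residues of a partner together with its free terminal carboxylate. Delta-like 1 ends in ATEV, and that final valine and its carboxylate fit into the binding pocket. Adding Flag turns the valine's carboxylate into a peptide bond and makes the protein end in DDDDK. The tag's shortness doesn't help, since even one added residue can abolish this kind of binding.

Could enough binding survive? Some PDZ domains accept internal motifs, but these usually need a particular structure, and there is no reason to expect one here. Your fragment has to compete with an intact ligand that is concentrated at the membrane, so abundance is unlikely to make up for a large loss of affinity. The western blot would look fine regardless, as would the embryos.

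A second possibility is that even a binding-competent fragment would compete poorly, because it accumulates in the nucleus or the scaffolds are in excess. That is plausible, but it only becomes testable once the fragment can bind.

I would therefore explain the normal mice as the expected result of a construct whose PDZ motif is masked. They would show that this tagged domain is tolerated, and would argue against harmful effects through its other regions, but they would not tell you whether competition for PDZ scaffolds disturbs development. Before making mice, move Flag to the amino terminus or leave the domain untagged, preserving the native ATEV end, and include a motif-deleted version as a control. Check in cells that the new protein pulls down a known partner such as MAGI1 and reduces its association with full-length Delta-like 1, while the control does not. If that construct also gives normal mice, you can conclude that development tolerates the competition you achieved.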